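Staining for SNCG is meant to identify ganglion neurons in retinal organoids. When the tumour suppressor RB1 is missing, however, dividing cone precursors make this protein too. The neurons then appear to be multiplying even while their share of the tissue falls.

In early chick retina, neurofilament-M is used for the same job. Precursors of the other neuronal classes express it briefly, so they swell the ganglion cell count. Both markers owe their reputations to circumstances in which these other cells were not being examined.

Exercise.

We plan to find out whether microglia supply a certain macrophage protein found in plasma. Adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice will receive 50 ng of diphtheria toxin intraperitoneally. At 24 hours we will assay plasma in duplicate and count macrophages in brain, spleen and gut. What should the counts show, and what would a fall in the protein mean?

Solution. The design lets markers define a cell type beyond the territory where they are known to be exclusive. Other cells that share them are then selected, and their properties are assigned to the intended population.

The counterparts of the retinal precursors are lung interstitial macrophages, which express both Tmem119 and Cx3cr1 in adulthood. The retina could not tell us their sensitivity: they are removed at about a tenth of the 500 ng known to reduce microglia. Expect normal counts in all three sampled organs and a large, unseen loss in lung. A fall in the protein would not establish a microglial source.

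A second stain can correct a count, but cannot undo killing, so a pilot is needed. Select organs from body-wide expression of both genes. Compare 0, 50, 150 and 500 ng, with toxin-treated receptor-negative littermates, on days 1, 3 and 7. At each harvest, measure the protein alongside absolute numbers of microglia and lung interstitial macrophages.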